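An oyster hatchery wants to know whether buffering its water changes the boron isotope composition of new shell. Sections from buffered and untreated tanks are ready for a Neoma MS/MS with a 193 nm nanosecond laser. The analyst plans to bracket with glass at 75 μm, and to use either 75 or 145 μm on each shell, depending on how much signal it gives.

Every measured 11B/10B ratio is the true ratio multiplied by a bias factor, k, arising from ablation, transport and the spectrometer. Dividing shell by glass gives

measured quotient = true quotient × k_shell/k_glass.

The error in δ11B is therefore about 1000 × (k_shell/k_glass − 1), in per mil. It vanishes only when the factors agree, and a disagreement of just 0.1% produces 1‰.

What makes them agree? If plasma loading controlled k, more shell aerosol would lower δ11B, and balancing ablated mass would fix it. This instrument behaves otherwise. The factors agree best at equal beam diameters, even for carbonate that ablates much faster than glass, and k_shell/k_glass exceeds one as the shell beam becomes the wider. Coarser particles might be responsible, but that is untested.

The proposed area ratio reaches (145/75)², or about 3.7, so the weaker shells would probably read high and could mimic a treatment effect.

It follows that the analyst should choose the diameter for the lowest-boron shell and apply it to every shell and the glass, with fluence, repetition rate and mode unchanged. Since this behaviour is known from few materials, a reference carbonate should confirm accuracy at that diameter.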